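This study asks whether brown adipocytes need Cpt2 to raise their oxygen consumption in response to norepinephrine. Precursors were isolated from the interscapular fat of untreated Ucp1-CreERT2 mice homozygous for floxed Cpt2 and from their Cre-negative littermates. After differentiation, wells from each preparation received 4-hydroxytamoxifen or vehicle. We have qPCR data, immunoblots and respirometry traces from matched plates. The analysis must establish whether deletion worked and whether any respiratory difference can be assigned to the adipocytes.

Deletion at an unsampled site matters when tamoxifen is given to an animal and a whole-body phenotype is credited to one tissue. Ucp1-CreERT2 can recombine in a few choroid plexus cells despite unchanged target mRNA in hypothalamus, striatum and peripheral organs, so such work calls for a reporter survey. Here, both induction and measurement took place in culture. No other organ can contribute, and standard validation is sufficient.

1. We will normalize Cpt2 to stable reference genes, using an assay within the floxed region, and calculate expression relative to matched vehicle wells as 2^(−ΔΔCt).
2. We will confirm protein loss on the immunoblots and compare differentiation markers across conditions.
3. We will subtract baseline from stimulated oxygen consumption, normalize to cell number and average technical wells within each preparation.
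4. We will compare the effect of 4-hydroxytamoxifen between genotypes, treating independent preparations as replicates.

A respiratory deficit confined to induced Cre-positive cultures, with protein loss and comparable differentiation, will be attributed to Cpt2 deletion in the adipocytes.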